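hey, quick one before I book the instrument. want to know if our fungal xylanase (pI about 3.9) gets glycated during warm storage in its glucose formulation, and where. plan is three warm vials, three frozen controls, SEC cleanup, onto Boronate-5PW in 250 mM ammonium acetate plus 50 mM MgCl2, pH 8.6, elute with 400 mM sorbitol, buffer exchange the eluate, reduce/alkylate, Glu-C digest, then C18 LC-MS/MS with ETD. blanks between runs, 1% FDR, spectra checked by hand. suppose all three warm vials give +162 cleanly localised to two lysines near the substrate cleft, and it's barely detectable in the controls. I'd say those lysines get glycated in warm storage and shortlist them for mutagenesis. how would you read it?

A gain of 162 Da means a hexose, so I first ask whether it could be something other than storage glycation. Fungal enzymes can carry mannose on serine or threonine, which has the same mass. But ETD generally preserves the modification, your spectra place it cleanly on lysine, and native glycosylation should appear equally in frozen controls. Glycation during fermentation would also be present in both groups.

Could the workup create the difference? SEC removes free glucose before the alkaline step, limiting both fresh glycation and competition for the boronate. Sorbitol is not a reducing sugar, so it should not form these adducts. A protein with a pI of 3.9 will be strongly negative at pH 8.6 and could be repelled by the negatively charged boronate, but the ammonium acetate and magnesium should screen that repulsion. Any unmodified protein that sticks would not produce a localised hexose spectrum anyway.

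Digestion bias seems minor too. Glycation blocks trypsin cleavage at lysine, whereas Glu-C cuts at acidic residues, so modified and unmodified protein should give comparable peptides. The blanks address carryover, and manual inspection guards against misplaced assignments.

Analysing only the eluate does mean you can't tell what fraction of the enzyme is modified, and poorly detected peptides could hide other sites. Nor does proximity to the cleft establish an effect on activity. However, you aren't claiming high occupancy, a complete map or a cause of inactivation. You are identifying sites and choosing candidates to test, which this evidence supports.

Given that result, I would read it as you do: those two lysines become glycated during warm storage and belong on the mutagenesis shortlist. I'm fairly confident that the risk of an artefact is low, so go ahead as planned and book the instrument.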